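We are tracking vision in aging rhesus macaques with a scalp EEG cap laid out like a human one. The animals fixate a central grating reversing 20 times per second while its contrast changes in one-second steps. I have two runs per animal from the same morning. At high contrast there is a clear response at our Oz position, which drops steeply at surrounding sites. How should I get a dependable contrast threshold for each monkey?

Most people would start with the whole-head average, reasoning that a nearby reference would eat into the response. But a threshold depends on how far the response stands above noise, and that average preserves much of the common occipital background while potentially importing jaw and movement artifacts.

Try a local reference instead. Fix any faulty channels, then subtract the mean of your Oz, O1, O2, POz and Iz equivalents from each channel. Oz can stay in the cluster, since that only rescales its difference from its neighbors. This approximate Laplacian sacrifices some of a sharply peaked response but can remove much more of the background.

Average the trial waveforms at each step and calculate z = (20 Hz amplitude − mean of nearby noise bins) / their standard deviation. Read thresholds from the single electrode with the best mean z over the higher-contrast half. Do not pool the five waveforms, which now sum to zero.

Support for this comes from adult humans, so check both references in your monkeys for z-scores, failed estimates and agreement between runs.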